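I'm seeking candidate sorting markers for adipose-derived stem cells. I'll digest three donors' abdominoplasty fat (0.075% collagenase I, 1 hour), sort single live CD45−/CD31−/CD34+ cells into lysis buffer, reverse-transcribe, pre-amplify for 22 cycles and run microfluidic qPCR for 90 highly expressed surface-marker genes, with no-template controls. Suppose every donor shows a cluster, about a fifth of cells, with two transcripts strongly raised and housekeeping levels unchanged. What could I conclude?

Let's follow the cells through. An hour in warm collagenase can induce stress transcripts and clip surface proteins. To create our cluster, it would have to raise these two genes selectively in a similar fifth of each donor's cells. That deserves attention if they are rapidly inducible genes such as ICAM1, but otherwise existing stromal heterogeneity is likelier. Antibody staining and sorting are brief and usually cold, and lysis stops further responses.

Next come reverse transcription and 22 amplification cycles, which can exaggerate differences through dropout. However, we chose abundant transcripts, and random dropout would not raise the same pair together in three donors. Unchanged housekeeping levels argue against doublets or uneven recovery, while the no-template controls check reagent contamination.

Could the messages differ without the proteins differing? Transcriptional bursts can do that, but strong, coordinated, recurring differences usually reflect a real cell state, and we only need candidates at this stage.

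We can conclude that the CD45−/CD31−/CD34+ fraction contains a reproducible transcriptional subpopulation of about 20%, and that the two genes are reasonable candidate sorting markers. Next we would stain for both proteins, sort positive and negative cells, and confirm the transcripts, then test function before claiming greater stemness.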